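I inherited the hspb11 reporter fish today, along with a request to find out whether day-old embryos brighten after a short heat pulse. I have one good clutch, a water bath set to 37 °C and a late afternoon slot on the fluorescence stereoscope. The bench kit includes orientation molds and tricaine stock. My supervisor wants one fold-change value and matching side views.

Putting them to sleep first would simplify positioning, but the reporter apparently senses the muscle activity that warmth provokes. Tricaine for just the heating hour would hand me a false negative. I'll let them wriggle through that hour, wait 4–5 hours, and only then anesthetize and orient them. My value will be mean trunk brightness in heated embryos over that in unheated ones. Since support for this is narrow, I'll also run a heated and unheated pair in tricaine and see whether its ratio stays around one.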